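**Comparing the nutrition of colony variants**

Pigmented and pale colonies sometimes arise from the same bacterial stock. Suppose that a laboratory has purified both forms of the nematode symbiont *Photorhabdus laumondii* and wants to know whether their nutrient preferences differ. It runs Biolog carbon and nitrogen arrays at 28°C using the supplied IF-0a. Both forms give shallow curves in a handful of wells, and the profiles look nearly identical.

Two profiles can agree simply because the assay has silenced both. IF-0a reportedly hinders growth and respiration in *Photorhabdus*, which could hide real differences. The strains examined were also unable to use inorganic nitrogen, so even a usable carbon source may give little signal without an organic nitrogen supply.

Change the base fluid first. Prepare sterile M9 without ammonium, containing 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8, plus 1× Dye Mix A. Carbon arrays receive 0.05% w/v Casamino Acids, kept low because amino acids can raise the background. Nitrogen arrays receive 20 mM D-mannose instead, with glutamine or glutamate serving as the positive control.

Support for this recipe is narrow, so verify it for each variant. Put equal cell densities into both fluids, each containing dye, mannose and Casamino Acids. A weaker response in IF-0a indicates a problem with that fluid. Then compare the variants on fresh triplicate arrays, judging every well against its own plate's negative control.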